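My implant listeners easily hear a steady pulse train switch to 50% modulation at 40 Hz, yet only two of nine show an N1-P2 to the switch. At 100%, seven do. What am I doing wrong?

Probably nothing. In implant users, this N1-P2 often disappears below full depth even when modulation is encoded. Test the modulated segments for a 40 Hz steady-state response, which usually persists at 50%.

Implant artifact mimics it, so use the opposite mastoid against Cz and interpolate across each pulse before filtering. Above about 500 pulses per second, this needs unusually fast sampling. Check phase slope across 34, 37, 40 and 43 Hz in each listener: a 30 to 50 ms delay is neural, while near zero is artifact.

If you need the N1-P2:

1. Collect about 300 clean sweeps with listeners alert, switching at least a second after onset.
2. Check whether depth means 50% of dynamic range or of current.
3. Add 75%, and use each listener's 100% response to set the measurement window.

If odd and even averages disagree widely, noise is the limit. Loudness balance the segments too, since a loudness step could inflate the 100% response. If both measures fail at 50%, use amplitude at full depth.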